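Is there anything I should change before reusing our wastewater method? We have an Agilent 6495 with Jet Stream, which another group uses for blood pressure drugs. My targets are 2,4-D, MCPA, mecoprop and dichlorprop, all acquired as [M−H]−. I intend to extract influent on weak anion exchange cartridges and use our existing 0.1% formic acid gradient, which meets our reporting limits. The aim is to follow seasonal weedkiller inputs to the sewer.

Your targets are all phenoxy acids measured in negative mode, so your existing gradient is a sound choice.

The additive becomes a major decision when sartans are measured as [M+H]+. On at least one 6495 with Jet Stream, most of those drugs give around ten times more response with 1 mM ammonium fluoride than with 0.1% formic acid. Phenoxy acid herbicides shift by only some 20–40%, and fluoride is not always the better of the two. You have no sartans to measure and already reach your limits, so proceed as usual:

1. Filter the influent, take 100 mL at pH 6.5–7.5 and add labeled surrogates. Adding them now lets them track extraction losses as well as suppression.
2. Load the sample onto a conditioned 150 mg mixed-mode weak anion exchange cartridge.
3. Rinse with 10 mL of water and dry the sorbent.
4. Wash with 5 mL of methanol to clear neutral and basic compounds.
5. Elute the acids with 2 mL of methanol:ammonia (98:2), made from 7 M methanolic ammonia.
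6. Evaporate, bring the volume to 1 mL and add 20 µL of formic acid.
7. Inject alongside your normal standards, a procedural blank and a spiked control. Quantify from analyte-to-surrogate ratios, and confirm identity by retention time and transition ratio.

After this cleanup, most acids in raw wastewater extracts respond within roughly 20% of their value in solvent, and the surrogates correct for the remaining difference. Run the seasonal survey on your formic acid gradient.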